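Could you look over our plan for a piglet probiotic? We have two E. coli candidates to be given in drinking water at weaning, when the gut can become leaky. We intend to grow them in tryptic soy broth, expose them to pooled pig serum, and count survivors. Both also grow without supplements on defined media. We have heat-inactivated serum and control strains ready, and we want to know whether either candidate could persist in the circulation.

Add a glucose minimal-medium culture of every strain, and let the condition with the greatest survival determine your verdict. Rich broth alone can give false reassurance, since E. coli that complement kills after rich growth may expand in serum after growth in M9.

Inoculate washed starters at 1:100 into your broth and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Include the controls. Grow at 37°C for 16–24 hours, using growth curves to align the phases. Wash twice and dilute to roughly 10⁶ CFU/mL in PBS with calcium and magnesium. Without returning the cells to broth, add one part to nine parts of each serum.

Plate immediately and after one and three hours, then express survival as the later count over the initial count. Values above one in normal serum mean that the candidate is replicating despite complement.

The resemblance between minimal-medium cells and gut cells rests on limited mouse work and may not hold in pigs. If possible, check it with bacteria taken uncultured from fresh feces of germ-free animals colonized with each candidate, especially if the two media conflict.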